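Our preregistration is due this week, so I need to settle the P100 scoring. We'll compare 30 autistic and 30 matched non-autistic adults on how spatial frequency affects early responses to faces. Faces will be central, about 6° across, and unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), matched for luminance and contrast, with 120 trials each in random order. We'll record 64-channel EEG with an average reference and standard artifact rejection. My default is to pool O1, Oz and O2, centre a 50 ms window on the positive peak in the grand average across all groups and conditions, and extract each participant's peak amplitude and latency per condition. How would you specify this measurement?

Several parts of the plan are already secure. Random order balances fatigue across conditions, 120 trials should give a clear P100 after ordinary losses, and choosing windows with groups combined avoids selecting for a group difference. Peak amplitude is less safe, since noise inflates maxima and the groups may differ in noise or retained trials. Mean amplitude would address that, provided the window and electrodes capture the same component in every condition.

That proviso is doubtful here. The filters retain content below about 9 or above about 36 cycles per face, and matching luminance and contrast does not make the cortex respond to them alike. Fine detail presented centrally tends to evoke a prominent negativity at the occipital midline, at roughly 70 to 110 ms, whereas coarse patterns evoke an early positivity there. At O1, Oz and O2, the high-pass waveform could therefore be negative or still rising when the other two reach their P100, with its own positive peak arriving tens of milliseconds later. Findings vary between labs, however, on both the reversal and the direction of any latency shift.

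The overall grand average would conceal this, as its peak would probably be set by the unfiltered and low-pass faces. With only 25 ms on either side, the high-pass maximum could simply be the window's last sample. Its latency would then reflect the boundary, and an apparent group by frequency interaction in P100 amplitude could arise from the preceding negativity. Averaging within that same window would retain the mixture, and widening it would risk including the descent towards N170 in the faster conditions.

Both placement and timing therefore need to change. Lateral occipital sites capture the face-evoked P100 well and should reduce the midline overlap, while separate windows for each condition accommodate delays without using group differences.

I would preregister a pool of PO7 and PO8. For each condition, average both groups together, identify the largest positive local peak between 80 and 170 ms that precedes the N170, and centre a 50 ms window on it. Apply that window identically to both groups, with mean amplitude as the primary measure and 50% positive-area latency as the secondary one. Specify that latency is scored as missing when there is no positive area, and report those counts by group and condition.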